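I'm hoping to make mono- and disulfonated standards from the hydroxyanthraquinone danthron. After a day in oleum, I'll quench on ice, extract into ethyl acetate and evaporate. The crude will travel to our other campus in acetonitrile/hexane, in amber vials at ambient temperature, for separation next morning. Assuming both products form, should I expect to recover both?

Your products will spend the journey with leftover reactants, and such mixtures can arrive richer in breakdown products than they left. A fragile drug metabolite can likewise go missing during lengthy plasma preparation, probably by becoming another expected metabolite. Residual acid and water might similarly turn your disulfonic acid into monosulfonic acid, making it seem never to have formed.

With the related emodin, all di- and trisulfonated material becomes one monosulfonic acid within about three hours when the crude is stirred in acetonitrile/hexane at room temperature. For danthron that is only a possibility, so first take proton spectra at zero, one and three hours and overnight, sampling every phase with an internal standard. If it converges, let one portion stand to make the monosulfonic acid, and separate another immediately for the disulfonic acid.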